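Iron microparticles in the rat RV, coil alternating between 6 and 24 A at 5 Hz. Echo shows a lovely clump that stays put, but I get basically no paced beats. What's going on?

My best bet is the 6 A baseline, which keeps your clump in place but can all but abolish pacing.

1. The clump never lets go. Particles probably need to loosen and strike the wall again, and pinned ones merely press harder. Gather them with steady current for 30 to 60 seconds, then try square 40 ms pulses with 160 ms at zero between. Accept some washout, since a short off-time also spoils capture.
2. The sinus rate is too high. Anaesthetised rats often sit at 300 to 400 beats per minute, and 5 Hz is only 300. Pace 10 to 20% above the sinus rate, or slow the heart, for example with a xylazine-based anaesthetic if your protocol allows.
3. The tap is too weak or slow. Holding iron takes less force than triggering beats. Bring the pole almost onto the chest, and check with a current probe that inductance isn't rounding off the pulses or keeping them from reaching zero. If it is, you need more drive voltage.

To separate these, drop the baseline to zero without reinjecting. If capture appears, the waveform was at fault. Otherwise, line up a pressure or Doppler trace with the pulses, since coil artefacts can mimic beats on ECG. If those in late diastole trigger early beats, fix the rate. If they do nothing, move closer.

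Use short bursts a minute apart, with steady current during the rests. Expect capture to fade within about 20 seconds, probably as iron washes out, which you can check on echo. If nothing works, find the threshold in an isolated heart, where you control rate and distance.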